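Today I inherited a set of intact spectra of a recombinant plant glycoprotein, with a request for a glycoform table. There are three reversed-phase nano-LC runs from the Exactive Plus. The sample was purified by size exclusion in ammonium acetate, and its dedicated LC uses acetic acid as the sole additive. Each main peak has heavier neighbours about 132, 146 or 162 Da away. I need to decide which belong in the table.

Heavier neighbours make me ask whether something from the solvent has stayed attached. That happens with trifluoroacetic acid, which builds ladders in 113.993 Da increments that can persist through the strongest in-source CID on an Exactive. In that case I would reacquire using minimum-energy All Ion Fragmentation.

Here, though, the protein went from ammonium acetate into acetic acid, so there is no source of trifluoroacetate. The spacings also fit ordinary sugar residues: pentose at 132.042 Da, deoxyhexose at 146.058 Da and hexose at 162.053 Da. All three are reasonable on a plant glycoprotein. I can treat the neighbours as candidate glycoforms and leave the acquisition alone.

I will deconvolute the files identically, subtract the polypeptide mass with disulfides accounted for, and match the remainders to plausible plant glycans within our usual tolerance. Species with clean isotope patterns above threshold in every run go into the table, along with their share of the assigned signal. I will mark the compositions as tentative, since mass alone establishes neither linkage nor site.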